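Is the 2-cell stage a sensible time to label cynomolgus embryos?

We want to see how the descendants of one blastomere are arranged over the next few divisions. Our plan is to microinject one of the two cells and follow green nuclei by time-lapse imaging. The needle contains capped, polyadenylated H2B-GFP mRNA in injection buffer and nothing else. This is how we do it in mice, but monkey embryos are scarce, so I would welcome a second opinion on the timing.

Yes, inject one blastomere at two cells as you planned.

Mouse timing does mislead people who are making Cas9 knock-ins in cynomolgus embryos. Their signal depends on a donor being incorporated during DNA repair, and that succeeds much more often after zygote injection than after injection at two or four cells.

Your needle holds only reporter mRNA. It is translated in the cytoplasm, with no break to repair and no donor to integrate, so the stage preference for knock-in has no bearing on your labelling. There is likewise no reason to suppress POLQ. Injecting the zygote would actually defeat your purpose, because both daughters would inherit the label.

Pick embryos that have fully completed their first division, since a remaining cytoplasmic bridge can let material reach the sister cell. Use the lowest dose and light exposure that allow tracking, and check that the early signal is confined to the injected cell or its daughters. Culture some uninjected siblings alongside to see whether the handling slows cleavage.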